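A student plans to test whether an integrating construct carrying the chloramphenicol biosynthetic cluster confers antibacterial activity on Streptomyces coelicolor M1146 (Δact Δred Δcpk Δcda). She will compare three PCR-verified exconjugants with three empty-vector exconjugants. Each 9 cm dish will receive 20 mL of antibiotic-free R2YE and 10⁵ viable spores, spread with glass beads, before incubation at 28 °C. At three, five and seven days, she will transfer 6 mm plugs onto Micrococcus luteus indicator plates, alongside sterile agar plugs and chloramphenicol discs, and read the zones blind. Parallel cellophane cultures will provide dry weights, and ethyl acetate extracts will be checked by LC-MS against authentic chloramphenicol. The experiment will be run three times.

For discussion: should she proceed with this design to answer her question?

The assay depends on whether a small plug can carry enough chloramphenicol, so we can start there. Twenty millilitres in a 9 cm dish is about 3 mm deep, making a 6 mm plug roughly 0.09 mL. If production reaches a rough 10 to 50 micrograms per millilitre, each plug holds about 1 to 4 micrograms. Micrococcus luteus is inhibited at roughly a few micrograms per millilitre, and a zone 15 mm across contains about half a millilitre of agar. We can therefore expect modest but readable zones. Much weaker production could escape the bioassay, but LC-MS should reveal it.

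Would the plugs sample a uniform culture? Spreading 100,000 spores over about 60 square centimetres puts them roughly a quarter of a millimetre apart, with several hundred under each plug. They should merge into a lawn early. Sampling from three to seven days then spans the period when growth slows and secondary metabolism usually rises. On the indicator plate, chloramphenicol diffuses several millimetres within hours, while the bacteria need about a day to form a visible lawn, so the drug arrives in time.

We might worry that the producer poisons itself, but the cluster normally carries export functions, the host has some tolerance of its own, and dry weights would expose a serious growth penalty. Losing the construct without selection is unlikely over one plate culture because it is integrated. Omitting antibiotics also prevents a selective drug from travelling with the plug.

Could something else produce a zone? The host's four main antibiotic pathways are deleted, empty-vector plugs capture residual activity and insertion effects, and sterile plugs cover the sucrose and salts in R2YE. The discs confirm indicator sensitivity, while the authentic standard links any activity to the expected product.

She should proceed as planned. I am fairly confident that the risk of a misleading answer is low, because the amounts and timings are compatible and the existing controls cover the plausible alternatives.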